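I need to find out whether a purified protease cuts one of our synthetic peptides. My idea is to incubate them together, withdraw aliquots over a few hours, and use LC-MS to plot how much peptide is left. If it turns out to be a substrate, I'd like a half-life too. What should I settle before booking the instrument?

First I have to decide what counts as peptide left. My question concerns cutting, so every uncut chain counts. If I watch only the starting mass, any chain that picks up oxygen will vanish from my trace just as a cleaved one would. Elabela-32 does this when incubated with rat neprilysin, where close to half can oxidize in two hours with no detectable cleavage. I can't assume that extent for my pair, so I'll look before choosing ions.

1. I'll run full scans of the actual reaction at time zero and at my last time point. I'll search for fragments and for full-length peptide carrying an extra 16 Da per oxygen, which moves an ion of charge z by 16/z.

2. If my peptide has a disulfide loop, a cut inside it would add 18 Da and release no pieces. I'll reduce the disulfide if I can't tell which shift I have.

3. If oxidation stays negligible throughout, or fragments quantitatively explain the loss, the unmodified ions will do. Otherwise I'll monitor the oxidized forms alongside them in every aliquot.

4. I'll add the full-length areas, divide by the internal standard area, and divide again by the same ratio at time zero. That gives my uncleaved fraction.

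5. Adding areas assumes similar signals per mole. If the total wanders as oxidation climbs and the scans show no fragments, I'll first try calibrating with an oxidized standard.

Could I simply subtract a tube without protease? That would require it to oxidize as much as the reaction does. I'd have to incubate both together, scan them promptly and see equal rises before trusting it. Measuring within the reaction works wherever the oxidation comes from.

I'll book the full scans first, and fit a proteolytic half-life only if the uncleaved fraction falls while fragments build up.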